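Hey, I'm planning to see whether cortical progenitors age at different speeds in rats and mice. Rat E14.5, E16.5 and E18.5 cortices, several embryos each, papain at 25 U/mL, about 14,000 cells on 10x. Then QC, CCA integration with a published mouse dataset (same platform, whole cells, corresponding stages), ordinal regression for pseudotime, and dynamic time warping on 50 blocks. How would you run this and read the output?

Ordinal regression learns a gene expression score that orders cells by age, and time warping matches two trajectories by stretching one against the other. A difference in ageing speed therefore appears in the slope of the match.

I'd filter doublets and poor cells, keep one-to-one orthologues, and use CCA to identify apical progenitors in both species. Then I'd fit the age model on their normalised, unintegrated expression, build the 50 blocks, and map those back to embryonic days.

Could the separate mouse study fake a difference? With the same platform and whole cells, handling effects should mostly be shared across its stages, and a different staging convention would shift all ages by roughly half a day. Both mainly add an offset. Faking a rate difference would take a bias that grows with age along the maturation programme, which is unlikely here.

Go ahead, and plot matched mouse age against rat age. A slope near one means similar speeds, while a slope clearly below one means rat progenitors age more slowly.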